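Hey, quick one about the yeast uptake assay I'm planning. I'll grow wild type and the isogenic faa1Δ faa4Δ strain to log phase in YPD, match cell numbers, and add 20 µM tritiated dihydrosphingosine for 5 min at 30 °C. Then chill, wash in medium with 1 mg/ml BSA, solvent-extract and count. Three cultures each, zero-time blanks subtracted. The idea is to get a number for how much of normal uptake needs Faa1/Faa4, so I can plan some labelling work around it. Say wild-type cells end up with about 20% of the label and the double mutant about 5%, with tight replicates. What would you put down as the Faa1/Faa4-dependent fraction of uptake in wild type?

Your starting arithmetic is (20 − 5)/20, or 75%, so the question is whether those counts fairly represent uptake. Albumin washing and solvent extraction are classic methods for lipids in animal cells. They rely on albumin removing surface label and on solvent recovering what went inside, and yeast has a wall that could hinder both.

On washing, BSA doesn't cross the wall readily, but dihydrosphingosine is soluble enough to diffuse out to it, and your zero-time blank removes rapid sticking. Some slower binding could remain. If two of the mutant's five percentage points were surface label, with the same amount in wild type, you'd get 15/18, or 83%, which would hardly change your planning. On extraction, a yeast-suitable solvent mix should recover the base and its lipid products well, although a phase split can lose some phosphorylated base. To bring the answer down to 50%, recovery from the mutant would have to be half that from wild type. That is unlikely for matched, isogenic log-phase cells after five minutes.

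The other assumption comes from fatty acid assays, where these enzymes trap the substrate as acyl-CoA. Dihydrosphingosine has no carboxyl group, so it can't be trapped that way directly, and Faa1/Faa4 act on its fatty acid breakdown product only several steps later. That limits what you can say about mechanism, but your number only needs to describe how much accumulation is lost without them. Wild type also uses just a fifth of the label, so a rough first-order depletion correction only moves the answer to 77%.

I'd put down about 75% of net uptake as Faa1/Faa4-dependent, at 20 µM for 5 minutes at 30 °C. For labelling under those conditions, expect the double mutant to take up about a quarter as much label per cell as wild type.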